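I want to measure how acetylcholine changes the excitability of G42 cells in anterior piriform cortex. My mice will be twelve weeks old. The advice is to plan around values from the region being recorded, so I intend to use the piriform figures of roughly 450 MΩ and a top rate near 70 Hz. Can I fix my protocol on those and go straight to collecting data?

Not yet. Those figures describe young mice, whose G42 cells are fast-spiking in neocortex but high-resistance, broad-spiking and adapting in anterior piriform. I can't assume they hold in adults.

I'll patch about five green cells in each region of the same slices, comparing resistance, spike width and maximum rate. If both depart from published neocortical values, I'll examine technique, age and the line. If only piriform departs, I'll use my own numbers and stain for parvalbumin. Even if both match, I'll compare density and firing with local PV-Cre cells before generalizing to parvalbumin interneurons.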